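Partitioning a tissue extract between hexane and watery methanol is meant to clear away fat before other lipids are measured. Unfortunately, the lipids called ceramides partly depart with the hexane, increasingly so as water is added. The retained layer understates them.

Electron microscopists face a similar difficulty with vimentin, a protein that zinc gathers into large bundles. Their sample grids show little material, probably because bundles stick poorly or are washed off, and assembly seems to have failed. In each case, the preparation presents only part of the sample, and scarcity there is mistaken for scarcity overall.

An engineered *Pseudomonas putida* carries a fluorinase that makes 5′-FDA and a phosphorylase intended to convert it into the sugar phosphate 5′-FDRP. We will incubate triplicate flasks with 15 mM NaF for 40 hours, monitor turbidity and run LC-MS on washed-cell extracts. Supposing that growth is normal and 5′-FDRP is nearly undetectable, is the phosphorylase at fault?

Two liquids are removed before this measurement, and anything that travels with them is subtracted without record. The washed cells stand where the methanol layer and the grid stood, while medium and wash are the waste. The reading can therefore fall far below true production, putting the blame on a sound enzyme.

The comparisons only indicate where to search. What is known of this system is that 5′-FDRP, though charged, accumulates mostly outside the cells. Turbidity conceals membrane damage associated with fluoride, which makes leakage plausible without excluding export.

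Measure 5′-FDRP in medium (M), wash (W) and pellet (P), correcting for recovery and scaling to one culture volume. Evaluate the enzyme from the sum, and report the extracellular share as M/(M + W + P). If the pellet is below the quantification limit, substitute that limit and call the share a lower bound.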